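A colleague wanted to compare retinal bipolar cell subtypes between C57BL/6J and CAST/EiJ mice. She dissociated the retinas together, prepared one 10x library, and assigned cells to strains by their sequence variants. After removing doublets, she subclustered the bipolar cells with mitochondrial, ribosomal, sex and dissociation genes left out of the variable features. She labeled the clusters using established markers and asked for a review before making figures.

Go ahead with the figures using the current clustering. Extra exclusions would be warranted if each strain had its own library, because Cmss1 and Cdk8 can increase across one preparation and imitate a strain difference. We would then set them aside with Gm42418 and Malat1, and check unrelated retinal cell types for other shared shifts. Here both strains passed through the same preparation, which removes that source of separation. The routine list is appropriate, so plot the subtype markers and show each strain's distribution across the clusters.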